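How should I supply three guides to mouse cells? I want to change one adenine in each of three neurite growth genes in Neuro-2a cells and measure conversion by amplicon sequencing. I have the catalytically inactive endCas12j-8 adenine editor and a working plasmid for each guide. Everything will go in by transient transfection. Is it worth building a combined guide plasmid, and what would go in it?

The usual design puts tRNAs or ribozymes between the guides, which adds length and complexity before you know of any need. It comes from the finding that purified Cas12j enzymes process arrays with their RuvC site, which is disabled in your editor.

In transfected, drug-selected HEK293T cells, however, endCas12j-8 base editors edit three targets from spacers separated only by direct repeats. With a single HDV ribozyme at the end, the array performs about as well as individual guides. Without it, editing is still efficient, though it may not be equally so. In those cells you would start bare, or keep the terminal ribozyme for the known match.

That performance isn't established in other cell types, so your separate plasmids remain a reasonable choice for Neuro-2a. If you need something compact, try one U6 promoter followed by three repeat-spacer units. Compare it with your plasmid mixture at equal editor and total guide DNA. Consistently lower conversion at a target base means the array costs you efficiency there. Otherwise, go ahead with the three plasmids you already have.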